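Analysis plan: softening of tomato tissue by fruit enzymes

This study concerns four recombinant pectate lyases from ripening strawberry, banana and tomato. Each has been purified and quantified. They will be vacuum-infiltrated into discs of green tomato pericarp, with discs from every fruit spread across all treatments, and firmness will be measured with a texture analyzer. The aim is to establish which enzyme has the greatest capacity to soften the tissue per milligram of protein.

**Assignment of buffers.** A single buffer would confound softening capacity with distance from each enzyme's pH optimum. We will therefore first measure polygalacturonate cleavage at 235 nm, with 0.1 mM calcium chloride, in overlapping buffers from pH 3.8 to 10. Each enzyme will be dialyzed, without phosphate, at its best tolerated pH, then clarified, reassayed and applied at 0.3 mg/mL with equal calcium.

**Primary outcome.** Within each fruit, softening will equal 1 − (firmness with enzyme ÷ firmness with that enzyme's final dialysate). This pairing keeps buffer injury from being credited to the protein. Five-hour readings will determine rank, with further discs read daily. Inactivated enzyme will test dependence on catalysis.

**Contingencies.** Damaging buffers will be weakened, saturating doses diluted, and poor performers retested for activity.

**Sensitivity analysis.** Support for this design is slight and comes from leaves, so every enzyme will also be tested in one common buffer.

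**Reporting.** Each rank will carry its pH. Claims about ripening itself will require an additional comparison at the pH of the fruit's cell walls.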